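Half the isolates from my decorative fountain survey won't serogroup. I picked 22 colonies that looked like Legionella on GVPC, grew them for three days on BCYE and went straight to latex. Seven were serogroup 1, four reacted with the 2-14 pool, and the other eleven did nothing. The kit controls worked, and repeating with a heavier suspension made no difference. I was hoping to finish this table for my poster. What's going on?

Those eleven are probably either Legionella species other than pneumophila or lookalikes that aren't Legionella at all. Both are common in fountains, and going straight to latex skipped the test that usually separates them.

Streak a single colony of each onto BCYE with and without cysteine (blood agar will do for the latter), alongside a known positive. Use a light inoculum, doing the cysteine-free plate first to avoid carryover, and incubate at 36°C for two to five days. Anything growing well on both is almost certainly not Legionella. If a typical-looking isolate grows only slowly and sparsely on cysteine-free BCYE, keep it for MALDI-TOF or mip PCR, since occasional latex-negative pneumophila can do this. Restreak any mixed cultures before retesting.

Those that need cysteine are presumptive Legionella. Try a Legionella species latex reagent, though it covers only some species, and check under long-wave UV, where blue-white fluorescence points to species such as L. anisa or L. bozemanae. MALDI-TOF is quickest if you have access, and mip sequencing is the best fallback. If any prove to be pneumophila, try another maker's latex or a reference lab, since kits miss some strains. Freeze glycerol stocks now.

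For the poster, you can already list seven as L. pneumophila serogroup 1, four as serogroups 2-14 and eleven as "latex non-reactive, identification pending". Keep those eleven out of your Legionella total until they're confirmed.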